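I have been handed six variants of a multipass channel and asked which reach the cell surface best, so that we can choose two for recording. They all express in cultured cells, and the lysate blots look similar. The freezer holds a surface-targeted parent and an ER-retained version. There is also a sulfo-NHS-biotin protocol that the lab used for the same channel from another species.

Before borrowing that protocol, I need to know whether our construct takes the label. A biotinylation band reflects surface abundance times labeling efficiency, so a channel with inaccessible lysines can look absent while loading and leakage controls pass. Success in another species does not settle this.

I'll inspect our construct's predicted structure, discounting extracellular lysines that are buried, salt-bridged or against the membrane. If some remain, the variants leave them undisturbed, and the surface-targeted parent labels well above the retained version, I can biotinylate.

Otherwise, I'll coexpress C-terminal mCherry fusions, including both controls, with EGFP-CAAX and take confocal sections, choosing cells blind with fixed settings and threshold rules. Each cell's Manders coefficient is the EGFP intensity where both channels exceed threshold, divided by all above-threshold EGFP intensity. I'll compare means across independent transfections and call differences within replicate variation ties, since fine ranking is unvalidated.

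Overlap cannot prove insertion, so I'll blot isolated plasma membranes from the leaders and retained control, normalizing to Na/K-ATPase and probing for ER contamination.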